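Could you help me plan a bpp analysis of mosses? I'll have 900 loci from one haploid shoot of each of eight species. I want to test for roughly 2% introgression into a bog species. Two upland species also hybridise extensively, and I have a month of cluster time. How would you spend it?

You must choose what enters the model, and no interval from that model includes the uncertainty of choosing. Likewise, the neural network layer best matching a brain region can replicate across listeners yet change with the comparison metric.

Your metric is the species set and its events, so you could confidently invent or miss the introgression. Haploid shoots avoid one suspected cause, chimeric consensus sequences, but population sizes may still be poorly estimated. For mosses, this is a suspicion to check.

With one sequence per species, a decisive weak event can vanish or appear as species and other events change. Launch all eight first. Add triplets, and sets of five including the upland pair. Fit the larger sets with and without upland gene flow. Claim introgression only if support persists, and call disagreement unresolved.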